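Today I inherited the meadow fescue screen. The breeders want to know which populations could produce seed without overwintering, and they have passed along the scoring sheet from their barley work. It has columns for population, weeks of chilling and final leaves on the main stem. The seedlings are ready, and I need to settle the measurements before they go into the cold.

This sheet needs flowering columns. Leaf totals work for barley, but in timothy they often stay unchanged even when cold decides whether plants head. I do not know which pattern fescue follows, so I must validate the counts against heading.

For chilled and unchilled plants, I will add heading date, proportion heading, and numbers of vegetative, elongating and generative tillers. I will also fix and record day length, since very long days can replace cold in timothy. Until the counts prove to track heading, a flat series leaves a population's requirement unknown.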